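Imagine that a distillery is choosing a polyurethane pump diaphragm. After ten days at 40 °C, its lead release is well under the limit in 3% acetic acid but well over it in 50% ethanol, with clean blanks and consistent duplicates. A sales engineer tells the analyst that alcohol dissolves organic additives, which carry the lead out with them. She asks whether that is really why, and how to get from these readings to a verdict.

That explanation is only a possibility, as the cause is unknown. The verdict can be derived without it.

Each reading describes one formulation in one liquid. Call the acid reading A and the ethanol reading E. For lead, E can exceed A a hundredfold, while other formulations give A above E. Neither therefore sets a ceiling on the other, and both must be measured alongside blanks. Meeting a limit L in both requires max(A, E) ≤ L. Here E exceeds L, so she should reject this diaphragm.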